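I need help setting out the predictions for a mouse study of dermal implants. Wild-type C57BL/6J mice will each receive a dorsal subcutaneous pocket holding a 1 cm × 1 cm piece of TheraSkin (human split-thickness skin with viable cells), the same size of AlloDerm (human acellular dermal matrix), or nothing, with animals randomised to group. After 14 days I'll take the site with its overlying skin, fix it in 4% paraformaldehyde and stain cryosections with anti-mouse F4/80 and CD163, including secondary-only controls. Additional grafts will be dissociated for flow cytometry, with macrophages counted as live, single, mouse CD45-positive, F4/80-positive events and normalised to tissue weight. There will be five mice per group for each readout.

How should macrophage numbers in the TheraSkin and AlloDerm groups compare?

Let's follow a mouse monocyte arriving at each pocket. During the first hours and days, it meets surgical injury in all three groups. In the empty pocket, that stimulus fades. In AlloDerm, it finds mostly collagen with little cellular debris, so it settles at the edges and enters gradually. In TheraSkin, it finds human cells that are short of oxygen until vessels arrive, some of them dying, along with epidermis and abundant foreign antigen. During the second week, the mouse's T cells and antibodies add a xenograft response. At day 14, our cell should still be receiving signals to enter and stay.

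Could we mistake surviving human cells for those recruits? A human dermal macrophage has been through processing, storage, thawing, ischemia and then immune attack, so few are likely to remain. To count in our flow gate, it would also have to bind both anti-mouse CD45 and anti-mouse F4/80, which it should not. Some CD163 antibodies could cross-react in sections, but requiring F4/80 costaining deals with that. Carryover is far too unlikely to reverse the comparison.

At harvest, our macrophage must survive digestion and escape the matrix. Recovery may differ between materials, and dividing by weight introduces differences in hydration and thickness. These could shift the fold difference, but would have to favor AlloDerm strongly to erase it. The fixed sections give us a check that doesn't depend on digestion, provided we score the graft and its interface separately from overlying mouse skin.

We should therefore predict more mouse macrophages with TheraSkin than with AlloDerm at day 14, both by F4/80 staining and per milligram by flow, with the empty pocket lowest. CD163 marks a subset and need not rise proportionally. We would read the excess as a host response to cellular human tissue, including rejection, so it would not by itself demonstrate better healing.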